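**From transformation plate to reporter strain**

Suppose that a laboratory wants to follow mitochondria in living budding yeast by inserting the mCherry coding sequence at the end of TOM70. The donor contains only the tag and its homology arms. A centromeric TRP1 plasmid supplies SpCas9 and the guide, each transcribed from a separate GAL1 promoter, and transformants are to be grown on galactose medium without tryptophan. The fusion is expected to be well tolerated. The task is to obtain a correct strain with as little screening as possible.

The most useful step is to count the GAL1 promoters on the plasmid map. When there are two, as here, the colonies worth testing are the small ones.

This reverses a familiar habit. A big colony ordinarily suggests a sound transformant, but this plate selects only for TRP1. Recombination between the two promoter copies eliminates the Cas9 cassette and leaves a plasmid that still supports growth without tryptophan. Cells carrying that shortened plasmid account for the failure of the large colonies, of which only about a twentieth have the insertion. Given a good guide, the proportion among small colonies can be as high as nine-tenths. The size difference itself has two plausible explanations: cells without Cas9 could be avoiding a pause in the cell cycle triggered by broken DNA, or they could simply have one less costly protein to make.

A practical procedure is as follows.

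1. Spread the transformation on selective medium containing 20 g/L galactose, thinly enough for colonies to stand apart, and incubate for 4 days at 30°C.
2. Transfer about ten small colonies to patches on the same medium, and give them 1–2 more days at 30°C.
3. Amplify across the end of TOM70, looking for a product longer than that of the parent.
4. Sequence the positives to verify the tag and its reading frame.
5. Grow correct clones without selection and recover isolates that have lost the plasmid.

A small starting colony is no evidence that the fusion is toxic. If the tag is harmless, the cured strain will grow at the normal rate. Nor does small size guarantee success, since some guides produce hardly any edited colonies. An entirely negative set calls for another look at the guide.

For this reporter, the laboratory should leave the large colonies on the plate and build its strain from a small one verified by PCR and sequencing.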